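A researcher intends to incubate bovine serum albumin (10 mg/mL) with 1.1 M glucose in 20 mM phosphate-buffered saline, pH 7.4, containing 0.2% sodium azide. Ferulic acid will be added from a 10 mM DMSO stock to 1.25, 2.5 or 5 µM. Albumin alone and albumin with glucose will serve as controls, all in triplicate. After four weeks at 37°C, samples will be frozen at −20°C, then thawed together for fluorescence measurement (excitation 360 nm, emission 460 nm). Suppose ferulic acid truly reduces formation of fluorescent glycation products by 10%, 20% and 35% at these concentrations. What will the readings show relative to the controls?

Let's start with what the instrument sees, which is anything that absorbs at 360 nm and emits at 460 nm. After four weeks with this much glucose, that should mainly be glycation products, above a smaller background from the albumin itself. If ferulic acid did nothing to glycation, could we still get a dose-dependent change?

We do have DMSO rising with dose and apparently absent from the controls. The dilutions give 0.0125%, 0.025% and 0.05%, or roughly 2 to 7 mM. DMSO scavenges hydroxyl radicals, so it could in principle slow glycoxidation. But every glycating tube already contains 1.1 M glucose and about 30 mM azide, both of which react rapidly with those radicals. DMSO would intercept only a few percent at most, and it is far too dilute to unfold albumin or appreciably change the fluorescence. Matching the vehicle would be tidy, but its absence should not create or hide effects of this size.

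Next we ask whether ferulic acid absorbs or adds light. At neutral pH it absorbs mainly around 290 to 320 nm. Even allowing a generous extinction coefficient of 2,000 per molar per centimeter at 360 nm, 5 µM gives an absorbance of only 0.01, costing roughly 1 to 2% of the signal. Its own fluorescence is weak and poorly excited here, so it should add little beside 150 µM of heavily glycated albumin. With no real inhibition, we would therefore expect nearly the same reading as the glucose control.

We should see the true effect come through. Albumin with glucose will read well above albumin alone, and after subtracting that background, the 1.25, 2.5 and 5 µM samples should give about 90%, 80% and 65% of the glucose control. The raw percentage reductions will be slightly smaller because they include the albumin background.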